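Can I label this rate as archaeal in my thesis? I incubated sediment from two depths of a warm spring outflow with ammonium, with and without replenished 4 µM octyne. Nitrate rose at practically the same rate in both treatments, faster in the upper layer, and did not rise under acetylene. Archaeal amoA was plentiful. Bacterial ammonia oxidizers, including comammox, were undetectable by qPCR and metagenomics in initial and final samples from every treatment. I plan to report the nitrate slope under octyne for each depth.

Yes, you can. Octyne rates become misleading when a sediment contains ammonia-oxidizing bacteria that keep working despite the inhibitor, so that their nitrate is assigned to archaea. Your samples had no detectable bacterial ammonia oxidizers before or after incubation, even in the uninhibited bottles, so there is no appreciable population to escape inhibition.

Go ahead as planned. Fit nitrate against time over the linear interval, normalize to dry sediment mass, and report the archaeal rate with its replicate uncertainty. The difference between depths can be read as a difference in archaeal potential activity.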